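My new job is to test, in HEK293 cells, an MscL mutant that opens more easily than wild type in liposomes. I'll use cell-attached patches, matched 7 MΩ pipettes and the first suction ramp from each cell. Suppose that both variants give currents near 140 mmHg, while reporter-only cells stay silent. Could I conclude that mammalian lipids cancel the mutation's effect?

Native channels would be the obvious objection, but silent controls would answer it. What bothers me is that moving into cells also adds a scaffold, which I would be testing only in its unworked state. A scaffold that absorbs the first pull can impose a similar apparent limit on quite different devices attached to it.

Liposomes have no cortex, and HEK293 cells do. If it keeps the membrane from stretching, the mutant's threshold will look too high, and I'll blame lipids for something caused by my choice of sweep.

Neurons give grounds for this suspicion. Their early MscL responses are often partial and similar across variants, probably owing to the cytoskeleton, with sensitization becoming visible only once repeated suction brings out full responses. To learn whether my cells do likewise, I'll run around ten ramps to 150 mmHg, resting to baseline in between, and treat the controls identically. Masked to variant and pressure, I'll score small bursts apart from large, quiet currents that stop crisply on release. I'll also record excised patches. If the mutant is still sensitized, its full and excised thresholds should agree and fall below those of wild type.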